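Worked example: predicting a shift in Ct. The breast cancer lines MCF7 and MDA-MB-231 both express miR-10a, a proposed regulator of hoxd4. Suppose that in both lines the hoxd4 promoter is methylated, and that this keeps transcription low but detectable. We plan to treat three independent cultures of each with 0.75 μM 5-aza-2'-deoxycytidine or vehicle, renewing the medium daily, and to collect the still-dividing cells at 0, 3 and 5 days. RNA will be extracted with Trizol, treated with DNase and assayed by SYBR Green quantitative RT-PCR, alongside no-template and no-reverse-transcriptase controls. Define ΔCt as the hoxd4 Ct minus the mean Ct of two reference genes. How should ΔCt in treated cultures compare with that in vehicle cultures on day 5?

I start with what the drug needs in order to work. It is incorporated into DNA during replication and traps the maintenance methyltransferase, so methylation is lost over successive divisions. The cells are still dividing, five days allows roughly three or four doublings, and daily renewal with fresh drug offsets its instability in medium. Since methylation is what holds hoxd4 down here, its transcript should rise and cross the threshold earlier.

I do wonder about the drug acting across the whole genome. It could raise miR-10a, which might repress hoxd4, or alter other regulators. To reverse my prediction, though, that repression would have to outweigh the release of a promoter that is stipulated to be limited by methylation. Nothing given suggests so strong an effect, and any repression that miR-10a exerts through methylation would itself be weakened by the drug. Indirect effects could change the size of the shift, and they prevent me from attributing all of it to this promoter, but they are unlikely to change its direction.

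I also consider whether the reference genes might move. A general change in RNA input cancels in the subtraction. To hide a fourfold induction, the two references would have to rise about fourfold themselves on average, which is unlikely for active genes whose promoters are already unmethylated. Their raw Ct values at equal RNA input would reveal such a change.

I therefore expect ΔCt on day 5 to be lower in treated cultures than in vehicle cultures in both lines. Treated minus vehicle gives a negative ΔΔCt, with each cycle representing about a doubling of relative expression, so a fourfold induction would lower ΔCt by two cycles. The groups should match on day 0, and the gap will probably be larger on day 5 than on day 3, though its size may differ between the lines.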